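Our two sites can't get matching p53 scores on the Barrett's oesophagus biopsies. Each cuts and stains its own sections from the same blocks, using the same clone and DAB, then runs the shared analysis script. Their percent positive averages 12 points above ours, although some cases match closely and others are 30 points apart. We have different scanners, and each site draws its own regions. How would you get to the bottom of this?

My best bet is region selection, with a staining or scanner offset on top. p53 in Barrett's is patchy, so including different amounts of dysplastic gland, squamous epithelium or stroma could explain why only some cases diverge.

Take about ten cases, including close matches and the worst mismatches, and work from the cheapest test upwards:

- Run one identical image and annotation at both sites. Any difference means software versions or settings differ.
- Swap existing images and have both sites draw regions on each. If the gap follows the annotator, agree written rules on which epithelium counts and whether to score hotspots.
- Scan the same glass on both scanners and analyse matched regions. If the gap follows the scanner, match the pixel size and calibrate stain vectors and thresholds for each.
- Stain adjacent sections at each site and scan them on one machine. If the gap follows the stain, compare retrieval, dilution, detection kit and DAB time.

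Look at the overlays too, because weak wild-type staining sits near the threshold and small intensity shifts can flip many nuclei. Use freshly cut sections, as stored ones lose p53 signal and deeper levels can miss a small focus.

If you still can't agree, centralise staining and scanning. I'd also record the pattern as wild-type, overexpressed or null, since percent positive alone can miss abnormal loss.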